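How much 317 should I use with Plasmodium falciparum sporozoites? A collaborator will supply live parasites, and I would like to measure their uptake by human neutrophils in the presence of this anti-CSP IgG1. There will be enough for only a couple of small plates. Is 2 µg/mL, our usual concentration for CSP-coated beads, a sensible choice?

Beads are useful for ranking antibodies, but they can badly overstate the dose parasites need. Their uptake fades below 100 ng/mL, yet 317 at just 5 ng/mL drives robust uptake of P. berghei sporozoites carrying P. falciparum CSP when they are spun together with neutrophils. That hasn't been established for P. falciparum itself, so check it on your first plate. Test 0, 5, 100 and 1,000 ng/mL against matched Fc-silent N297G, watching viability at the top. If 5 ng/mL clearly beats the control, titrate above and below it. If only higher doses do, move upward.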